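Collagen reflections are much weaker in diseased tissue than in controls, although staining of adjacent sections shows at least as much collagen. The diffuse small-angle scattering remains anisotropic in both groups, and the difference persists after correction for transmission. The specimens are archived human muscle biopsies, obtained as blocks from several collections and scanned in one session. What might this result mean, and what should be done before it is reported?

My first suspicion is specimen processing, especially if diseased and control blocks came from different collections. Fixation, dehydration, hot wax and storage can all weaken collagen's axial reflections. Embedding in the methacrylate Technovit 9100 may erase them while the muscle's equatorial peaks survive at higher q, so surviving muscle peaks do not prove that collagen was preserved. Staining does not measure axial order, and anisotropic diffuse scattering shows only that oriented structures survive, possibly muscle fibres. Disordered collagen in diseased tissue is plausible, but not yet established.

Before reporting it, I would do the following:

- Retrieve the fixative, fixation time, exact embedding medium and age of each block, then plot peak strength by collection and medium. Differences among controls point to processing, while a disease effect within identically processed collections supports biology. Resins may differ, so test any suspect protocol on control tissue just before and after embedding.
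- Check cutting direction and rescan a few sections at several tilts, since fibrils inclined out of the section plane lose their reflections.
- Compare background-subtracted peak areas in collagen-rich regions, normalised for thickness and collagen fraction, which transmission correction does not do. Use several orders, because drying redistributes intensity, and look for residual paraffin near q = 15 nm⁻¹.
- Examine neighbouring tissue by electron microscopy for altered banding, and treat patients as the statistical replicates.

If diagnosis and collection coincide completely, statistics cannot separate them. You would need a few identically prepared cases and controls, ideally frozen biopsies scanned hydrated. Failing that, report weaker reflections with processing as an unresolved confounder.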